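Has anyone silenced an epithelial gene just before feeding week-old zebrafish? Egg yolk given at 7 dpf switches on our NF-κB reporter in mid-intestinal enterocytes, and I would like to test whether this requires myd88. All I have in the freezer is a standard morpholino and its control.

The usual first move is ordering a cell-penetrating version, since egg injections fade and plain oligos supposedly stick in endosomes. However, the pinocytic enterocytes of the mid-intestine take up enough plain oligo for it to work. Simply let 6 dpf larvae swim in 20 µM morpholino for 24 hours, then add yolk with the oligo still present. Treat controls identically. Score only that segment, because uptake is confined there. Knockdown will be incomplete, and few genes have been tried, so measure it in those cells before interpreting your reporter.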